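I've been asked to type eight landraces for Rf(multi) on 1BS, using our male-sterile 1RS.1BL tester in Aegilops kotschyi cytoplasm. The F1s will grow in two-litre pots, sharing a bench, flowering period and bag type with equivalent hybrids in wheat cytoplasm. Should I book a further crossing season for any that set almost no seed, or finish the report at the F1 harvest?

Heat inside the bags is the obvious worry, but the wheat-cytoplasm hybrids would reveal general damage of that sort.

What bothers me more is that each allele gets only one setting in which to prove itself. Anything else that blocks the trait in that setting will look like a defective gene. I could report a good 1BS as nonrestoring, and fertile controls wouldn't stop me, since they only show that the cytoplasm is involved.

With Rf(multi), a nearly barren F1 can yield normally restored backcross plants at the same single dose. The evidence is modest and the cause unknown, though background may contribute.

So I'll book the season. I'll put 1RS.1BL maintainer pollen on the barren F1s, use markers to keep the roughly half of the offspring that are 1B + 1RS.1BL, and bag them. My benchmark will be a known single-dose restorer, at around 2 seeds per spikelet. Families that reach it count as restoring. Any that remain sterile get more backcrosses and a second tester before I call them negative.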